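Measuring chromium inside lung cells lets toxicologists match short and long chromate exposures at equal burden. The long-term level has to be measured directly, because in dividing cells it can settle far beneath the one-day value despite redosing. This remains unexplained.

Engineers who silence genes in the marine microbe Schizochytrium also need late measurements. Their hairpin RNA construct is permanently installed, yet its grip loosens over several days, possibly because the cells cannot amplify the signal. In each case the treatment stays while its measured effect shrinks.

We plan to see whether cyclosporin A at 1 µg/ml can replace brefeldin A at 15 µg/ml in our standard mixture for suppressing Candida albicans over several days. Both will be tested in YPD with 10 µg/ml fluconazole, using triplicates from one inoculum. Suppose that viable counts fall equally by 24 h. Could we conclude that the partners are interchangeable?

That would stretch a first-day result across a much longer exposure. The count corresponds to the one-day chromium value or the early knockdown, and may similarly overstate what follows, though no common mechanism is implied. We could swap a durable mixture for a temporary one.

A tie would establish equal early killing only. Under these conditions, cyclosporin cultures are proliferating by 72 h, for unknown reasons, while brefeldin cultures stay at or below about 10 cells/ml. Judge any substitute by its late count.

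1. Start near 10⁵ CFU/ml and sample daily through 72 h, even if cultures seem cleared.
2. Wash the cells and plate 100 µl undiluted, plus serial dilutions, on drug-free agar.
3. Rank by net log kill at 72 h, and accept a replacement only if it matches brefeldin then.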